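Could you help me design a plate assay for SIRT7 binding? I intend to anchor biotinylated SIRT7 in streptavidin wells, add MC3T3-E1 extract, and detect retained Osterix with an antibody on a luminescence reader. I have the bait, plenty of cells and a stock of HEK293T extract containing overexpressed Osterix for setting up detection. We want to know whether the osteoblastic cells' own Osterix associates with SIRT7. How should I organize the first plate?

Start in the culture room, by adding nicotinamide to the living MC3T3-E1 cells. On beads, SIRT7 captures endogenous Osterix from this line after treatment with that sirtuin inhibitor, and very little without it. Your wells would draw on the same prey, so ordinary extract could make a real partner look like background. Because you are changing the format, put both kinds of extract on the first plate.

1. Seed a few matched dishes. Give half nicotinamide and half vehicle. Try 10 mM for 24 hours, an adjustable first choice taken from conditions that increase Osterix acylation in primary osteoblasts.

2. Harvest both sets identically, equalize total protein, and save some of each as input. The treatment has to precede this step, since inhibitor added to an extract cannot put back acyl groups that are already gone.

3. Prepare SIRT7 wells and biotin-only wells for each extract.

4. Bind overnight at 4°C without adding NAD⁺, then wash five times. A workable bead reaction uses 500 µg of lysate and 30 µg of bait, but you will need to scale the amounts to the capacity of your wells.

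5. Read the plate within its linear range, and measure Osterix in each input by immunoblot.

6. For each extract, calculate relative capture as (SIRT7-well signal − control-well signal) ÷ input Osterix signal. If this is higher after nicotinamide, the untreated extract is under-reporting binding in your assay.

Use the HEK293T stock only to confirm that the bait and detection reagents work. Osterix overexpressed in those cells binds SIRT7 strongly with no treatment, so bright wells there cannot tell you that your MC3T3-E1 extract is suitable.

Schedule the dosing for the day before harvest, and make your call on binding with the pretreated wells in front of you.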